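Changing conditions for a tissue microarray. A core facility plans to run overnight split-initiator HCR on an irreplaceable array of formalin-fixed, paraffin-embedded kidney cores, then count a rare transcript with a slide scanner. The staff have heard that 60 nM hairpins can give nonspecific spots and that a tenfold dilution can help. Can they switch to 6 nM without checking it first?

No. Overnight amplification at 60 nM can indeed inflate counts, and 6 nM specifically detects viral RNA in quenched paraffin lung and placenta. A rare kidney transcript, however, might fade along with the background.

Cut neighboring sections from an expendable, known-positive kidney block. Run both concentrations overnight, including and omitting probes at each, with one quenching procedure and fixed scanner settings. Commit the array to 6 nM only if real spots survive and false ones decline or remain sparse. If dilution costs real spots and the 60 nM controls are clean, use 60 nM.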